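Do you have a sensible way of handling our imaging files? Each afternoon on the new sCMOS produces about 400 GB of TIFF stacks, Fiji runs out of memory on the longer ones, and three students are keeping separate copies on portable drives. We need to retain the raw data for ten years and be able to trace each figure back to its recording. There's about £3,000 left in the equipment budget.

I'd keep one authoritative copy on university research storage, archive it to tape, and spend the £3,000 on working space and memory. Two afternoons a week produces about 40 TB a year, so your budget won't cover ten years. Ask IT about archive allowances first, and cost the rest into grants.

Roughly £2,200 should buy a NAS with about 50 TB usable in RAID 6, depending on drive prices. Put the remainder towards 10 Gb Ethernet and more RAM for one analysis computer. If IT provides fast working storage, skip the NAS. If it has no archive, Glacier Deep Archive costs roughly £10 to £20 per TB per year, plus retrieval fees.

Acquire to a local SSD, copy overnight with checksums, and make the raw folders read-only. Keep two verified copies in different buildings, since RAID isn't a backup, and test a restore yearly. Collect everything from the students' drives now, before anyone deletes apparent duplicates.

In Fiji, open long recordings through Bio-Formats with "Use virtual stack" ticked, and set the memory limit to about 75% of installed RAM. Some operations still load the whole stack, so extract ROI traces and work from those, or use Python with Dask for heavier processing.

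You can also save much less data. Crop to the tissue and use 2 × 2 binning where resolution allows, which alone quarters the file size. Lossless compression to OME-TIFF often roughly halves it again, but check that pixel values and timestamps survive.

For traceability, give each recording a permanent ID, such as 20250314_AB_003, and a row in a shared spreadsheet listing the preparation, treatment and archive location. Carry that ID into every derived filename. Each figure then gets a folder containing its ROIs, scripts, plotted values and the IDs behind each panel. OMERO does this cataloguing well if your university already hosts it.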